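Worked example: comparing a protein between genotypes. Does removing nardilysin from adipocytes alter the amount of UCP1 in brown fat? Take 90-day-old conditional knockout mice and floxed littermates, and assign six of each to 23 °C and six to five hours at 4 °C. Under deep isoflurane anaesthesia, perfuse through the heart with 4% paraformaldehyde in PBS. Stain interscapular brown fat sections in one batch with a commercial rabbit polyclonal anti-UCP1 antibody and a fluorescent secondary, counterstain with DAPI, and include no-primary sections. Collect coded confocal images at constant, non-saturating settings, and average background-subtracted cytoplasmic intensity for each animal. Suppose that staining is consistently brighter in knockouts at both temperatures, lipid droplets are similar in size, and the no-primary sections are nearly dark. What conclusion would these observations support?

Let's start with what the microscope counts, which is light from bound secondary antibody plus the tissue's own fluorescence. Fixed brown fat can autofluoresce, and secondary can stick, but either would also light up our no-primary sections. Those are nearly dark, so we can dismiss both.

Next, we imagine that UCP1 is unchanged and ask what could still brighten the knockouts. Smaller droplets would pack more cytoplasm into each measured region, but droplet sizes are similar. The polyclonal could also bind related mitochondrial carriers, which omitting the primary cannot reveal. However, UCP1 is exceptionally abundant in brown fat, so an off-target would have to give a substantial signal and also rise with genotype. That is unlikely, although staining UCP1-null tissue would check it directly.

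We therefore conclude that adipocyte nardilysin loss increases UCP1 protein per area of brown fat cytoplasm, at both 23 °C and after brief cold. Five hours is short for changing this large protein pool, so a similar pattern at both temperatures makes sense. An immunoblot with a mitochondrial marker would size the increase and distinguish more UCP1 per mitochondrion from more mitochondria. We have not yet shown the mechanism or greater heat production.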